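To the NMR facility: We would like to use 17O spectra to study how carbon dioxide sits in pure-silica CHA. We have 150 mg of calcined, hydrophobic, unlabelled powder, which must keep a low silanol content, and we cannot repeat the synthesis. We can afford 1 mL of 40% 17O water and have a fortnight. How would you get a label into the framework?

Reply: You have a solid that repels the very liquid carrying the label, which might seem to call for heat or pressure. But atoms can be traded without the pores ever filling. A little liquid enters, bonds break and re-form, and the structure survives with new atoms in it.

Your enriched water can therefore label the finished powder. Assuming otherwise could lead you to risk your only batch in a needlessly harsh treatment.

Pure-silica CHA exchanges oxygen with liquid water at room temperature, even when it starts with few silanols. A week of stirring can replace 40–50%, but it also creates silanols. Shaking gives about half the exchange with much less damage, so it suits you better.

Seal 50 mg with 0.3 mL of the water, shake for seven days, and dry at 80 °C so that liquid doesn't swamp the spectrum. Expect very roughly 8–10% 17O. We will compare its short-flip-angle intensity per milligram with a known standard, confirm Si–O–Si labelling by triple-quantum MAS, and check silanols by 29Si NMR. Keep the product away from ordinary water, which would take label out again.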